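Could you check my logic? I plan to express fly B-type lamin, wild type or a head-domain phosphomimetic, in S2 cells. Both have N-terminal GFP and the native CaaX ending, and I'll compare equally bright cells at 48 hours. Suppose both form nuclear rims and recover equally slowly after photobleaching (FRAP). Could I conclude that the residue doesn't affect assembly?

Unequal expression is the usual objection, but matching brightness deals with that. My concern is that you disturb one process and measure an outcome that two can deliver. When the second carries on, the first looks unnecessary.

Blood stem cells may offer an example. Inhibitors that lower interferon signalling curb their expansion in one medium yet seem inert in another, possibly because inflammatory cytokines there replace the lost signal.

Your lamin can be held still by polymerizing, or by the farnesyl lipid that attaches its CaaX end to membranes. You could therefore dismiss a residue that matters.

That anchor can hide an assembly or import defect from both rim scoring and FRAP, so their agreement is no confirmation. You could report only that no difference was detected in the farnesylated protein. To go further, make wild type and mutant again with the CaaX cysteine changed to serine. Repeat both measurements on all four constructs, comparing the mutant with the wild type that has the same ending.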